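A hearing researcher would expect a gene driven by a neuron-specific promoter to be expressed only in neurons. In the newborn gerbil cochlea, however, the synapsin promoter can also label most inner hair cells, possibly because the local dose is high.

Botanists likewise take a pink root nodule to contain symbiotic bacteria. But chickpeas given the hormone cytokinin can form uninfected swellings that also turn pink, so counting by colour exaggerates infection in the treated plants.

Both signs lose their exclusiveness when conditions change.

**Exercise**

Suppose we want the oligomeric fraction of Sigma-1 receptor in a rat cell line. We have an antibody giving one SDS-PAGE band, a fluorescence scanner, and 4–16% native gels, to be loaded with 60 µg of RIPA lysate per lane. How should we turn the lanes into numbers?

**Solution**

Here too a trusted sign is leaving its proving ground and may collect extra positives. The antibody is our promoter or pink colour, and unrelated native material would be our hair cells or empty swellings. Anything running high would exaggerate oligomerisation.

Heavily loaded native blots for this receptor can indeed carry an unexplained top band that persists in knockouts. The evidence comes from one cell line, so treat yours as probably background and test it. Obtain matched knockout cells, and compare them with wild type at 25 and 60 µg. Fading at 25 µg alone proves nothing, so accept only regions absent from the knockout. Treating cells for three hours with 2 µM BD-1047, an antagonist, should move signal from lower protomers to middle oligomers. If so, report middle/(middle + lower).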